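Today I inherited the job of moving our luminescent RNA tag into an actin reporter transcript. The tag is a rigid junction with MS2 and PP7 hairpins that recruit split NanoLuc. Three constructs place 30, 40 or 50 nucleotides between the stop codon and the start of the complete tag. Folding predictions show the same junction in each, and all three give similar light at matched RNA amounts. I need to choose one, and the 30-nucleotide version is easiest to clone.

Do these ten-nucleotide steps call for any geometry? They would if they extended a helix between the two hairpins. Ten self-pairing nucleotides would then add five base pairs and, at 33 degrees each, swing one binding site about half a turn from the other. That can extinguish the signal even with flexible protein linkers, and another ten could bring some of it back.

Here, though, all the extra sequence lies upstream of the complete tag. Both hairpins move together, and the number of pairs between them stays the same. Their relative angle and separation are therefore unchanged, so I have no rotation to calculate and no trough to map. The folding predictions and similar readings also give me no reason to think the flanking sequence disturbs the junction.

I can choose on convenience. I will clone the 30-nucleotide version, verify it by sequencing, and run our usual RNA titration against reporter without RNA, with a binding-defective tag as the negative control.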